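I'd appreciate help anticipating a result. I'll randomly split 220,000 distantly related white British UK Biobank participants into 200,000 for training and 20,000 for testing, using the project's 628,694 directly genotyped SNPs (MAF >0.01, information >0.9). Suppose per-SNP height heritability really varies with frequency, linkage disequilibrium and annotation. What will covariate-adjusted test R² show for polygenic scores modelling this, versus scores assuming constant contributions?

The scores that model varying per-SNP heritability should give a modestly higher test R². As a rough estimate, expect a relative gain of 5–15%, such as a rise from 0.30 to 0.33, depending on the fitting method and how well the heritability model captures the true pattern.

The gain comes from better shrinkage. With about three times as many SNPs as training participants, individual effects are estimated noisily and must be pulled toward zero. A constant model gives every SNP the same prior expected contribution, so it shrinks too hard where real effects are concentrated and too little where estimates are mostly noise. If frequency, linkage disequilibrium and annotation really predict contributions, using them improves the weights. The improvement is moderate because 200,000 people already identify the stronger height signals under either prior.

Since both sets come from the same genotyping project, one might wonder whether a model could win by learning shared genotyping errors. To raise test R², those errors would have to track covariate-adjusted height in both sets, and be captured substantially better by one model. Height is measured independently of genotyping, and errors at common, quality-filtered SNPs are rare and largely unrelated to it. They mainly add a little noise to both scores, which use identical genotypes, so they are not a credible source of a gain this large.

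With 20,000 test participants, each R² will have a standard error of roughly 0.005. The difference will be estimated more precisely, because the two scores are highly correlated and evaluated in the same people. Use a paired bootstrap or jackknife over test participants for its confidence interval. A gain of two or three percentage points should stand well clear of zero and represent better prediction of height in this population.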